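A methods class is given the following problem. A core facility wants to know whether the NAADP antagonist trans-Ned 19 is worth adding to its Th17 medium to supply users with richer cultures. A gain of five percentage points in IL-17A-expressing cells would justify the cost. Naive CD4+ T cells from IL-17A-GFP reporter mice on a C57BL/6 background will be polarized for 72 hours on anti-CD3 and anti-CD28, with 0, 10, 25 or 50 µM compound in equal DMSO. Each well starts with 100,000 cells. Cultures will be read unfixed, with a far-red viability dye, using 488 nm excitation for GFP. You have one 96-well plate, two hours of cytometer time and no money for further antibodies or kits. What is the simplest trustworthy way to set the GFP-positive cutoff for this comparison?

The easy choice is to draw one gate on the DMSO culture and apply it everywhere. That works only if the compound leaves the green background alone, and Ned 19 is itself fluorescent and enters cells. It is excited mainly in the ultraviolet, which is some reassurance, but that doesn't establish that cells exposed to 50 µM for three days stay dark at 488 nm. Even a modest shift could push negative cells over the line and mimic our five-point gain, complete with a dose response.

Would washing solve it? We can't assume it removes intracellular compound. The far-red dye excludes dead cells but says nothing about green background in live ones, and compound in cell-free medium misses accumulation. We could follow the valley in each histogram, but dim reporter cells often merge with the negatives.

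So we need cells that lack GFP and have had the same exposure. Unpolarized reporter cells come close, but may differ in size, uptake and autofluorescence. Ordinary C57BL/6 cells polarized identically match those properties, and need only a spare spleen and the reagents already in use.

Let's culture those nonreporter cells beside the reporters at all four concentrations for the full 72 hours. Triplicates take 2 genotypes × 4 doses × 3 = 24 wells, and at two minutes each, 24 × 2 = 48 minutes of cytometer time. With detector settings fixed, we gate live singlets, put each dose's cutoff at the 99.5th percentile of its matching nonreporter cells, and apply it to the reporters at that dose.

I can't say whether the background will actually shift, but I am confident this keeps it from being counted as IL-17A. If the four negative distributions overlap, we can use one common gate.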